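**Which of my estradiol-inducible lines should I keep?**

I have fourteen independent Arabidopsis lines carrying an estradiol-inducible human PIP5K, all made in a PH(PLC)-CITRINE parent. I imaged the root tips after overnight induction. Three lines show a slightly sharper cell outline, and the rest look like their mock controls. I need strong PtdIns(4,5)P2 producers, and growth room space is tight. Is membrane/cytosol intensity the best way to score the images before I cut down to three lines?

**Best answer:** Keep all fourteen for now. In Arabidopsis roots, this sensor can stay cytosolic despite a massive PtdIns(4,5)P2 rise, so any scoring of those images could discard your best producers. Label induced and mock seedlings of every line and the parent with ³²P-orthophosphate, in triplicate. Separate the lipids by thin-layer chromatography and express each as a fraction of labeled phospholipid. Keep lines with parent-like mock levels whose PtdInsP2 fraction and PtdInsP2/PtdInsP ratio rise reproducibly beyond the parent's response. Loss of the PtdIns4P sensor PH(FAPP1) from the plasma membrane provides supporting evidence.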